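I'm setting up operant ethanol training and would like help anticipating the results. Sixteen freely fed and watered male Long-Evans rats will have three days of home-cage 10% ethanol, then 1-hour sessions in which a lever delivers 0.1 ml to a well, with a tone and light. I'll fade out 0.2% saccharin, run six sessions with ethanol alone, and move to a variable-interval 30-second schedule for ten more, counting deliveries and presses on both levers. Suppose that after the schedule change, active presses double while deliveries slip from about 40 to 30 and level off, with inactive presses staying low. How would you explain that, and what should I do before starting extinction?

This looks like normal adjustment to an interval schedule. Many presses now go unrewarded, so rats press more, and because they respond in bouts while ethanol becomes available only every 30 seconds on average, they collect somewhat fewer deliveries. Low inactive pressing argues against general activation.

Deliveries are not drinks, though, so could the rats be pressing for the tone and light, or from saccharin history, and leaving the ethanol? That would require pressing to hold steady through sixteen unsweetened sessions, when you would expect it to fade. Cues alone usually support only modest responding, and familiarised Long-Evans rats generally drink these volumes. Thirty deliveries is 3 ml, roughly 0.6 g/kg for a 400 g rat at 10%, which is an ordinary intake.

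Before extinction, check the wells for leftover fluid when calculating intake, confirm that each rat's pressing varies by no more than roughly 20% over three sessions, and use that mean as its baseline. The schedule explanation holds, and once responding is stable you can proceed.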